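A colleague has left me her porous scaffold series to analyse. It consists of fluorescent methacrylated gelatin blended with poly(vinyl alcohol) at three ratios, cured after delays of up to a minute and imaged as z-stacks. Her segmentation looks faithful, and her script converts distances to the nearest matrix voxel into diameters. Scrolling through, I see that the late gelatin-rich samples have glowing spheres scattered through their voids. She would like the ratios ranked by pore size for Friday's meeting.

A quick run of her script could put the gelatin-rich blend last even if its walls are just as far apart. Those spheres are probably matrix caught during coarsening, and the script will measure to them. An 80 µm pore with a central 4 µm droplet admits a sphere of only (80 − 4)/2 = 38 µm. A faithful mask preserves exactly that obstacle.

So I need a second set of masks in which the droplets belong to the void. I will find disconnected matrix bodies in three dimensions, since a strut can look detached in a single plane, and convert those with void on all sides. Anything touching the image border gets a visual check. All three ratios get identical treatment, and I will log the converted volume while taking phase fractions from her originals.

Then I will plot mean local thickness against delay for both sets and see whether the ranking changes. I have only a geometric argument for this edit, so I want hand measurements across pores with and without spheres before Friday. Where spheres cannot be told from walls, I will give hand values and flag them.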